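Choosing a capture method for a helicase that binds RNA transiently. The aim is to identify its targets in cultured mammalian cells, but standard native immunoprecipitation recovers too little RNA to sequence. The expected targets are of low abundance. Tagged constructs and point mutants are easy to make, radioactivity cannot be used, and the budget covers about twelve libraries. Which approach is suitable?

I would use UV crosslinking with a nonradioactive CLIP method, such as eCLIP or infrared CLIP. Covalent capture preserves brief contacts through stringent washes and maps the binding sites.

1. Express tagged wild type and a Walker B glutamate-to-glutamine mutant near endogenous levels. The mutant often stays bound longer, but induce it briefly because it may be toxic. It could also miss rare targets, since RIG-I that cannot hydrolyze ATP gets stuck on abundant rRNA, apparently in place of its real ligands. Your helicase may differ, so compare both pulldowns by qPCR for 28S, 18S and any candidate target.

2. Start with about 20 million cells per sample and crosslink on ice at 254 nm, using 150 to 400 mJ/cm².

3. Before spending any libraries, titrate RNase I and visualize the complexes with an infrared or biotinylated adapter. Untagged and unirradiated controls should be nearly blank.

4. Sequence three replicates of each construct, each with a size-matched input, for twelve libraries. If the mutant mainly gains rRNA, spend its share on wild type. Include unique molecular identifiers, since rare targets are otherwise hard to distinguish from PCR duplicates.

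If the pilot shows little crosslinking, as is common with duplex binders, switch to immunoprecipitation after ten minutes in 0.1% formaldehyde, accepting lower resolution and some indirect targets. For weak crosslinking to single-stranded RNA, try PAR-CLIP with 4-thiouridine and 365 nm light. When cells are limiting, an editing fusion such as HyperTRIBE avoids capture altogether, although rare transcripts need deep sequencing.

Confirm any mutant-only hits independently, because trapping can change where the helicase sits.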